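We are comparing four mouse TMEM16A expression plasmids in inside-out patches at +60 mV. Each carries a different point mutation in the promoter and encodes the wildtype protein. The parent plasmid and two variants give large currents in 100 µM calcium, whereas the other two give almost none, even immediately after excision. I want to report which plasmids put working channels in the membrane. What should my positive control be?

Saturating calcium is the right control. It misleads when mutations damage the calcium-binding site, since wildtype potency then stops predicting which ion works. Such mutants call for the least affected activator, millimolar cadmium, despite its weakness on wildtype. Your mutations are in the promoter, so every channel has a normal site. Keep applying 100 µM calcium promptly after excision, subtract the calcium-free current, and compare several patches per plasmid with parent and untransfected controls. Consistently small currents can be read in the ordinary way, as few working channels in the membrane.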